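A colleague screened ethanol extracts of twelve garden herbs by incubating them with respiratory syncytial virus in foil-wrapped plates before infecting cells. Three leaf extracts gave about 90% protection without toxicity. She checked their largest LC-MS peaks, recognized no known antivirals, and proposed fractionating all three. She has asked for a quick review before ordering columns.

Her checks could miss pheophorbide A, a common chlorophyll breakdown product. Around 0.1% by mass can explain strong protection against enveloped viruses, even under foil. She should quantify it by HPLC at 650 nm against a standard and measure the pure compound's dose-response curve in her own assay. Anyone making this correction needs that check, because laboratories report mixed results. Multiplying each extract's dose by its pigment mass fraction gives the concentration at which to read predicted protection. Extracts that exceed their prediction beyond the combined uncertainty should be fractionated first.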